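Nine residues form the core by which an MHC class II protein holds a peptide for T cells to inspect. Yet deleting the third and fourth residues before that core can weaken the response, possibly because they help keep the peptide bound.

A nanobody, which is a small antibody fragment, can recognise histones H2A and H2B together while binding neither separately. Whether it touches both, or one shapes the other, is unknown. In each case, the working unit is larger than the obvious one.

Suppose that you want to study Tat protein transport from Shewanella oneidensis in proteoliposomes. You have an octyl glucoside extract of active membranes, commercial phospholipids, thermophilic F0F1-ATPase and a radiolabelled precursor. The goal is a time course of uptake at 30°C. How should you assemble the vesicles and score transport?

Rebuilding a membrane risks recovering less than the working unit, and so underestimating its activity.

| Case | Obvious part | Overlooked support |
|---|---|---|
| T cell assay | Peptide core | Flanking residues |
| Nanobody | One histone | Its partner |
| E. coli Tat | TatABC | The glycolipid MPIase |

Unlike a deleted flank, MPIase goes missing without anyone choosing to remove it. In E. coli reconstitutions it must be added back, even when an active extract, phospholipids and F0F1 are present. Shewanella is untested, so build the comparison into your design.

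Prepare donor liposomes with E. coli MPIase and diacylglycerol, each at 25% of phospholipid, and control donors with diacylglycerol only. Mix proteoliposomes and donors 4:1 for a final 5%, then freeze, thaw and sonicate three times. After incubation with ATP and substrate, digest with proteinase K and count surviving precursor, since its signal may never be clipped.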